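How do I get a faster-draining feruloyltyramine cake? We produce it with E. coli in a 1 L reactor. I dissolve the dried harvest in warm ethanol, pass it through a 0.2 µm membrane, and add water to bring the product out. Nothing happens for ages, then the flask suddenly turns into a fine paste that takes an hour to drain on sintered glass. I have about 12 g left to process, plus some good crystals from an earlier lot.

**Best answer**

Seed the solution with your good crystals as soon as it is slightly supersaturated, before adding most of the water. A long wait followed by sudden paste suggests that supersaturation is building until many tiny crystals form at once. Seeds let growth begin earlier and more gently.

There is a reason to avoid seeding this compound when it precipitates directly in a live culture. There, on limited evidence, seeds make the broth harder to pass through a coarse filter and do not improve titer. Your solid, however, forms from an ethanol solution that has been through a 0.2 µm membrane. With no cells or ongoing production, this is a standard recrystallization.

1. Use a small portion to find the seeding point. At your working temperature, add water in increments until a test crystal no longer dissolves, and note the solvent ratio.
2. Dissolve and membrane-filter the main batch at the same concentration. Keep it warm so that it stays clear.
3. Add water slowly to just beyond the ratio you found.
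4. Add about 1% seed by expected product mass, roughly 0.1 g here. Slurry it in a little of the same solvent mixture so that it disperses.
5. Stir gently for 30–60 minutes. If the seeds dissolve, add slightly more water and seed again.
6. Add the remaining water over two or three hours, at a well-mixed spot. If oil or a sudden haze appears, warm until it clears and repeat more slowly, reseeding if necessary.
7. Cool gradually and hold for an hour so that growth can finish.
8. Vacuum-filter, wash with a little cold, water-rich ethanol mixture, and dry to constant weight.

Record the drainage time, assay the mother liquor for losses, and check purity against a weighed standard. Save some of the best crystals for your next recrystallization.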